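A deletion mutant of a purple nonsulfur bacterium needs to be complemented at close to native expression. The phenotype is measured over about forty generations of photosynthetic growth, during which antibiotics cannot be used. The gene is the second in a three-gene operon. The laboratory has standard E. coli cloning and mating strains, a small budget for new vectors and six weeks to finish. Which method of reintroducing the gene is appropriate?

Use mini-Tn7 to insert a single copy downstream of glmS, where it is stable without antibiotics. Allow three to four weeks.

Because the gene probably lacks its own promoter, fuse the operon's promoter region (about 300 to 500 bp) to it, keeping its ribosome binding site. Mate this in with the transposase donor. In Rhodobacter sphaeroides that alone can give no colonies, so include a counterselectable strain carrying a conjugal helper such as pEVS104, which may help in relatives too. Check both junctions by PCR. Compare against wild type and mutant carrying empty Tn7, and measure transcripts of genes two and three under photosynthetic conditions to check expression and polarity.

If Tn7 is untested in your species or expression must be exact, restore the native locus by sacB exchange, adding a silent identifying change. This also fits six weeks, but repairs any polar effect too, so rescue alone won't prove which gene was responsible.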